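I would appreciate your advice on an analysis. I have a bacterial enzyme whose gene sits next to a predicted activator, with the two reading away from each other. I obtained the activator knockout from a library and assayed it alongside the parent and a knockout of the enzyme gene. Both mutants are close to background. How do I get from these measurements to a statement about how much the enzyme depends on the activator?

A quick calculation would declare almost complete dependence, yet you could get these readings with no dependence at all. If the library deletion extends into the enzyme gene or its promoter, both of your mutants have a broken target.

Start by establishing exactly which DNA was removed. Match the homology arms of the construction primers to the parent genome, or sequence the two cassette junctions. Inspect both strands of the intervening region in the latest annotation for the target's coding sequence, ribosome binding site, promoter and activator binding sites.

Should any of these be missing, record the strain as a combined disruption, even if the marker is later excised. Construct a replacement with a deletion confined to the interior of the activator gene, and confirm its ends by sequencing.

Once you have a clean strain, repeat the assay, adding an unrelated mutant with the same marker. Divide (parent − clean activator knockout) by (parent − enzyme knockout), provided that background activity is the same in each strain. Finally, test whether a plasmid carrying only the activator restores activity.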